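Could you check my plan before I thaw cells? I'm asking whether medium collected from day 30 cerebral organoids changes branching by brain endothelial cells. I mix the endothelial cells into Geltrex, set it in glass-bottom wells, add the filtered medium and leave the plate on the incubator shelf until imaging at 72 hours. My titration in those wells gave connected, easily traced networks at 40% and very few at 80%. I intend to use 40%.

Go ahead with 40%. A gel-only titration misleads when the gel is a floating droplet that must withstand shaking and then release its cells onto an organoid. That job calls for starting at 80%. Your organoids contribute only filtered medium, and your gel rests on glass, so the network inside it is exactly what you need to optimize. Keep the gel lot, volume and cell density as titrated. Compare conditioned medium with matching medium incubated without organoids, and measure junction density at 72 hours using several independent organoid batches.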